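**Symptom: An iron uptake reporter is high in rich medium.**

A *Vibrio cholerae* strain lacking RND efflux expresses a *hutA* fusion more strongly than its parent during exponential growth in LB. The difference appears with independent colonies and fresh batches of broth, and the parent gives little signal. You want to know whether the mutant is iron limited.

**Likely cause.** Efflux loss activates the Cpx envelope stress response, apparently through retained vibriobactin. CpxR then induces *hutA* while other Fur-repressed genes stay unchanged. A clean, repeatable increase does not tell you which regulator produced it.

**Procedure.**

1. Grow the parent, the mutant and a *cpxR* deletion of each to the same density.
2. Assay *hutA*, *irgA*, *tonB1* and *vibF*, plus *cpxP* to follow Cpx activity.
3. Calculate each mutant-to-parent ratio, separately with and without CpxR.
4. Confirm that the Fur reporters respond to about 130 µM dipyridyl for an hour and that equimolar iron prevents this. Include the *cpxR* deletions, since chelation can activate Cpx.

**Interpretation.** If *hutA* is the only elevated Fur target and its increase needs CpxR, report no evidence of iron limitation in LB. If several targets remain elevated without CpxR, Fur derepression is supported. Other media need their own test.

**Checks that will not decide it.** Adding iron or deleting *vibF* turns off Cpx in this mutant, so a lower signal after either treatment does not establish starvation.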